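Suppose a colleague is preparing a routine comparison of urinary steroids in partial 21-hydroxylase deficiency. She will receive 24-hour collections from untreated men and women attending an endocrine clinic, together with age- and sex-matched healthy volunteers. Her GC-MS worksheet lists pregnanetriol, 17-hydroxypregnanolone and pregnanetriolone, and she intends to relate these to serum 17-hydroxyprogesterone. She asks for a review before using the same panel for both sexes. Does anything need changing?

The panel is appropriate. A urinary marker does need rethinking in certain mice with this deficiency, where tetrahydrocorticosterone can be undetectable in healthy males and thus cannot reveal a reduction. In those animals, a heavily hydroxylated progesterone metabolite separates the genotypes in both sexes.

Her samples come from people. The human adrenal makes 17-hydroxyprogesterone, which accumulates when 21-hydroxylase is impaired, and its urinary metabolites are established markers in both men and women. Her comparison looks for increases in those metabolites, so it does not depend on seeing a fall in a product that controls might lack. The mouse finding gives her no reason to substitute a tentatively identified compound.

She should check that the collections are complete, calibrate with authentic standards and express the results as daily excretion against the matched controls. Serum should be drawn in the early morning, and sampling in menstruating women should fall in the early follicular phase. With those ordinary precautions, she should run the worksheet as written for both sexes.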